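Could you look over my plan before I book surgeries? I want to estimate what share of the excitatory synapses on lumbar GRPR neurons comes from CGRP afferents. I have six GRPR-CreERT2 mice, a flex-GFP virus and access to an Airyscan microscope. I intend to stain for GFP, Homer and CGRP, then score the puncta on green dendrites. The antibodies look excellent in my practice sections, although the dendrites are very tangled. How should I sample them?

Change your postsynaptic marker first. Many excitatory synapses on GRPR neurons have barely detectable Homer, even though adjacent synapses stain brightly and Homer1 mRNA is normal. Your excellent sections could therefore give an incomplete total, and the CGRP share could shift either way if the missed synapses favour particular inputs. Count Cre-dependent PSD95-tagRFP puncta instead.

1. Put about 5 × 10⁹ genome copies of AAV9-hSyn-flex-PSD95-tagRFP and 2.6 × 10⁸ of AAV8-CAG-flex-GFP in each 300 nl injection. Inject 400 µm lateral and 300 µm deep, at 30–40 nl/min.
2. Give tamoxifen on day four or five, and perfuse with 4% formaldehyde at about day 18.
3. Cut 60 µm sections and stain for GFP and CGRP, saving red for the tag. Include Homer in a few.
4. Take Airyscan stacks with the 63×/1.4 objective at 0.3–0.5 µm spacing.
5. Keep only dendrites carrying both constructs. Most of their spines should contain tagRFP. Those showing Homer without any tagRFP probably missed that virus.
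6. To handle the tangle, hide CGRP and overlay a 3 µm grid. Choose one punctum per square within a green spine or shaft by a fixed rule, such as nearest the centre. Collect at least 100 per region, over several regions and sections per mouse.
7. Reveal CGRP and divide apposed puncta by sampled puncta. This gives a population fraction. If you sampled only within the CGRP plexus, report it as specific to that band, or multiply by the share of all the cells' puncta lying there.

Use your Homer sections to score how many tagged puncta the antibody misses. The tag may not reveal every synapse either, and overexpression can alter synapse size and number. Please confirm that puncta face glutamatergic boutons, and budget for GFP-only mice to compare spine density.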